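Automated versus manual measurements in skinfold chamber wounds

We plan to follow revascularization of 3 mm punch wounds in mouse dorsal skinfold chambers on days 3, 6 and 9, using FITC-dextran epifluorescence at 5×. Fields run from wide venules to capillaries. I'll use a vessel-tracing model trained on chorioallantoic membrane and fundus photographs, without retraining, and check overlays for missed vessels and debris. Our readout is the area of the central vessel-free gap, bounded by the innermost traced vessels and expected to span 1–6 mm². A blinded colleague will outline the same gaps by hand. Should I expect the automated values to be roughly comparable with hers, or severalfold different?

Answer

Start with what the model learned to call a vessel. In chorioallantoic membrane and fundus photographs, vessels are darker than their surroundings, whereas FITC-dextran makes them bright. Unless the software handles both polarities, it could trace vessel edges or the dark strips between them, or return very little. That mismatch is real, but inverting the image largely removes it, and a wholesale failure would be obvious on your overlays.

Fundus photographs also barely resolve capillaries, so I would expect the model to favour your venules and drop some fine sprouts. For vessel length or density, that could produce a severalfold discrepancy. Your readout, however, depends only on where the boundary falls. A round gap of 1 to 6 mm² has a radius of about 0.56 to 1.38 mm. Missing the innermost 100 µm all the way around would inflate the smallest gap by roughly 40% and the largest by 15%. To triple even the smallest, the model would have to overlook a continuous band about 400 µm deep. Growing wound margins are usually densely vascularized and include dilated loops, so that seems unlikely to happen, still less to escape your inspection.

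Leakage is another candidate, because young vessels let dextran escape and blur the very edge you need. Your colleague will be looking through the same haze, though, and neither she nor the model can see unperfused sprouts. These effects should shift both outlines in much the same direction. Debris traced inside the gap could pull the automated boundary sharply inward, but isolated specks are easy to distinguish from a connected vascular front, and you already check for them.

I would expect roughly comparable values, generally within a few tens of percent, with the automated gaps tending to be larger and the worst proportional agreement on day 9. I am fairly confident of that, provided you feed the model dark vessels on a light background. With that one adjustment, run it without retraining.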